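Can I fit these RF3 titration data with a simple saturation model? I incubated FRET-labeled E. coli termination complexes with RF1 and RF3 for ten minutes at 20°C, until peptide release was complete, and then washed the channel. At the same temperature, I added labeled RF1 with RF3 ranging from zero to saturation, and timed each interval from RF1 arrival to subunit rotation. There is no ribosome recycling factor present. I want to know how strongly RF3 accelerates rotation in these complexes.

Yes, the ordinary fit is right for this preparation.

An extra term is needed when you time a ribosome's first termination, starting with peptidyl-tRNA, or try to predict that time from rebinding data. Such ribosomes go through a slow, RF3-independent activation before rotating, which takes around 30 s at 20°C with very short peptides. Yours terminated during a ten-minute incubation with both factors, so they were activated before you began recording. Every arrival you scored is a rebinding, and that is also what your question concerns.

Take the mean dwell at each concentration and fit:

τ = (K + [RF3])/(k0·K + k3·[RF3])

K is the dissociation constant for RF3, k0 is the rotation rate without it, and k3 is the rate with it bound. Your zero point gives 1/k0, your plateau gives 1/k3, and the acceleration you want is k3/k0. As rough guides, expect k0 around 0.03 to 0.08 per second and k3 near 3 per second.

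As usual, make sure your dyes comfortably outlast the long dwells without RF3. Then report the rates as those of post-termination complexes.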